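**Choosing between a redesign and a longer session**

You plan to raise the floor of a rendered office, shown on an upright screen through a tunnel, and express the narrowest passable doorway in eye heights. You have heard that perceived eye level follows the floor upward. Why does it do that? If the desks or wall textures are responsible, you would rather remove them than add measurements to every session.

**Cause.** Nobody knows why it happens. What is known is that perceived eye level in these displays can sit well away from the vanishing point and rises with the floor, by amounts that differ between scenes. You therefore have no grounds for expecting that removing desks will make camera height minus floor rise correct.

**Remedy.** Choose the longer session.

1. Following the width trials, preserve posture and viewing geometry and display a 90 cm doorway.
2. At every floor height, have each person adjust a thin horizontal line to apparent eye level six to ten times, starting equally often from above and below. Mix the order and include a blank screen to detect general bias.
3. Take the mean line's on-screen height h above the current doorway base. Convert it with H = hD/d, where D is simulated doorway distance and d is screen distance.

Leave the office furnished, and report judged width relative to both H and geometric eye height, with confidence intervals for the within-person changes.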